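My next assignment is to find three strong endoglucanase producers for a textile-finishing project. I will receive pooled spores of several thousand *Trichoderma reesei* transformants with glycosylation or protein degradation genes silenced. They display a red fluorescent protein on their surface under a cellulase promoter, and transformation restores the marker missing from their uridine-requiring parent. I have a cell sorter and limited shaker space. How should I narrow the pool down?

Most people would sort 13-hour germlings and abandon the pool if it looked like the parent. I will take that early look, but this kind of library can appear ordinary then and still contain hypersecretors. Protoplasts from induced mycelium can remain fluorescent and expose a brighter group. Possibly the silenced pathways matter only under heavy secretion, or possibly restoring the marker just improves growth on cellulose, so I need a marker-matched parent throughout.

If the germlings overlap, I will allow an extra week for this workable, unoptimized recipe.

1. I will grow fresh spores of pool and control for 24 hours in minimal medium with 2% glucose.
2. I will move one-tenth volume into minimal medium with 2% microcrystalline cellulose and shake at 160 rpm for 72 hours.
3. I will digest the mycelium at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are plentiful, then filter out debris.
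4. I will gate for size and sort the brightest singly into minimal medium with 2% glucose and 1 M sorbitol. Losses can reach about two-thirds, so I will collect triple what I need.
5. I will regenerate them for 96 hours at 28 °C with gentle shaking, then transfer 10 µL to potato dextrose agar.
6. I will assay endoglucanase after five days in flasks with 2% microcrystalline cellulose, dividing by mycelial protein because leftover cellulose distorts dry weight.

Nobody knows where the protoplast signal sits, so brightness does not prove secretion. Nor is sorting known to beat chance, so I will assay about 20 bright and 20 random clones. If even the protoplasts overlap, I will harvest later and then test random clones before quitting. I will hand over only strains that beat the matched parent in flasks.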